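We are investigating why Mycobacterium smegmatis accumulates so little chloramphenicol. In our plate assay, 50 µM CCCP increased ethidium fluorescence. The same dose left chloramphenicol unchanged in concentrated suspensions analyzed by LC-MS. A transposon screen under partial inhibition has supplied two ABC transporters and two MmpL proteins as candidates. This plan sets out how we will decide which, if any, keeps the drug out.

All four candidates will go forward. A CCCP dose that raises ethidium can miss proton-driven efflux of another compound, so our result does not favor the ATP-driven pair. Evidence for such misses is narrow, and we will check our own case genetically.

We will deplete each candidate by inducible CRISPR interference for 18–24 hours and confirm sensitization. Controls will include a non-targeting guide and related transporters that were not hits. Half of each culture will then be fixed for one hour in paraformaldehyde (4% for LC-MS, 2% for ethidium). CCCP must raise ethidium only in live cells, and a known wall defect must raise it in both.

After four hours with 20 µM drug and two cold washes, we will calculate A = pellet signal / (initial medium signal × optical density), normalizing signals to an internal standard.

The primary outcome is R = A(depleted) / A(undepleted), calculated separately for live and fixed cells across biological replicates. Because fixation stops transport, R above one only in live cells suggests efflux, while elevation in both suggests leakiness. Assigning a pump will also require that guide-resistant active protein lowers accumulation and similarly expressed inactive protein does not.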